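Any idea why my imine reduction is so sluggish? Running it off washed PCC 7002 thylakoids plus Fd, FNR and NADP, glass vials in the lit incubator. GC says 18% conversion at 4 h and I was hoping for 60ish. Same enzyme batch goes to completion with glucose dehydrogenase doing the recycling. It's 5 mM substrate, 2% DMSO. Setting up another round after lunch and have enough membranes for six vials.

My bet is that NADPH supply is limiting, through dim light, fading membranes or too little Fd. Washing removes phycobilisomes, so incubator light often falls short.

At equal chlorophyll, I'd run:

1. Your current conditions.
2. Triple the light, at the same temperature.
3. Fresh membranes added at 1 h, holding back half the initial dose.
4. Triple the Fd.
5. Catalase (500 U/mL) plus SOD (50 U/mL), against oxidative damage.
6. Added glucose and GDH, where poor conversion means the mixture harms your reductase.

Sample at 30 minutes, 1, 2 and 4 h. Slow, linear conversion suggests light or Fd, while a plateau suggests damage, so try 25 °C and 0.5 M betaine. If nothing helps, bypass PSII next time with 5 mM ascorbate and 50 µM DCPIP.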